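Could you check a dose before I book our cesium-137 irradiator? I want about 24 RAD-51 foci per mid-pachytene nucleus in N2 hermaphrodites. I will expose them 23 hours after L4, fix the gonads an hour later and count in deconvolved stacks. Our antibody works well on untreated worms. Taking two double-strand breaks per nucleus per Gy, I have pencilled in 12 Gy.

Plan on about 27 Gy. Break yields overpredict induced foci roughly threefold: at one hour, these nuclei gain only about 0.7 per Gy. Expect totals near 12 at 10 Gy and 25 at 30 Gy, and use dose ≈ (target − 5) / 0.7 within that range.

Results are mixed between labs, so pilot 0, 10, 20, 30 and 45 Gy, interpolate from your counts and confirm in fresh worms. Resist going much higher, since 60 Gy or more also changes where foci lie along chromosomes.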